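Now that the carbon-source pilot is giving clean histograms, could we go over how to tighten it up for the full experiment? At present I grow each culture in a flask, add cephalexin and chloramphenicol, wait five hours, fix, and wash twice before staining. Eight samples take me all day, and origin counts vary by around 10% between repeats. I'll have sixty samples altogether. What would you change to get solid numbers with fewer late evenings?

I'd replace chloramphenicol with rifampicin at 300 µg/mL, keeping the cephalexin. Chloramphenicol can let initiation continue longer, inflating origin counts even with clean peaks, so treat your pilot counts as upper bounds. This may not hold in every strain or medium, so first compare both drugs, each with cephalexin, on split cultures in your fastest and slowest media.

Then separate growth days from measurement days, since ethanol-fixed cells keep for weeks at 4 °C.

1. Run five batches of twelve, spreading carbon sources across days and adding a common reference culture to each.
2. Standardise growth, the likeliest source of your scatter. Allow about ten exponential generations, record doubling times and treat at OD600 0.1 to 0.2. Set up several overnight dilutions so one is ready in the morning.
3. Keep growth in flasks, but transfer 1 mL into tubes preloaded with rifampicin and cephalexin and continue shaking.
4. Compare two, three, four and five hour runouts in your fastest and slowest media. Use the shortest time after which the peaks stop changing.
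5. Fix in 70% ethanol, refrigerate and go home.
6. Wash and stain in deep-well plates at matched cell densities, with an aliquot of one fixed standard in every run. Drop the second wash if a side-by-side test shows no difference.

If slow cultures still run late, test an overnight runout against your five hour rifampicin result and adopt it if the peak proportions match.

Variation of 10% between biological repeats is workable. Stain one fixed sample three times to see how much is technical. If those agree, put your effort into replication, aiming for four to six cultures per condition to detect differences of around 20 to 25%.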